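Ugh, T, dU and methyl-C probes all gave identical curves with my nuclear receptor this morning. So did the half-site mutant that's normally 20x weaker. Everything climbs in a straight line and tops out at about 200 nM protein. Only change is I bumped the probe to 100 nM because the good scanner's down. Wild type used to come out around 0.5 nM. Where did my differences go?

Your differences are hidden by the 100 nM probe. That's far above both the 0.5 nM wild-type Kd and the mutant's roughly 10 nM, so nearly all added protein binds until the DNA runs out. You've measured stoichiometry, and saturation at 200 nM fits a dimer per probe.

You can get them back in a few ways:

- The cleanest is to borrow a sensitive scanner or use phosphorus-32, with probe at 50 pM or less. Titrate protein in twofold steps from about 0.02 to 200 nM.
- On the current scanner, use competition. Keep 100 nM labeled wild type with about 100 nM protein, and titrate each unlabeled duplex from 10 nM to 10 µM. Compare with unlabeled wild type to get relative affinities. Mix the DNAs before adding protein, and check that two incubation times agree.
- For small methyl effects, put two distinguishable probes in one tube with limiting protein. Dividing one's bound/free ratio by the other's gives relative affinity, and swapping labels controls for dye effects.

Include the half-site mutant to check that the 20-fold difference returns. Refitting this morning's curves won't recover subnanomolar Kd values, but keep them, since they suggest your protein is essentially fully active if it binds as a dimer.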